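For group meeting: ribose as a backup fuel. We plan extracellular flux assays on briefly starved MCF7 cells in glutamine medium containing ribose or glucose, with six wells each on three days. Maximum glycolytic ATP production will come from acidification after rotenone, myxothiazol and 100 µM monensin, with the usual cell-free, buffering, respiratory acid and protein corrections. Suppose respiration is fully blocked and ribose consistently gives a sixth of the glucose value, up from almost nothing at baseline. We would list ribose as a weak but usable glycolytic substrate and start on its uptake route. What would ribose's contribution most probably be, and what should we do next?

Can ribose feed glycolysis at all? In principle it can, through ribokinase and the pentose phosphate pathway. But the instrument measures acid, so I need to know whether this acid depends on ribose.

Could it be respiratory carbon dioxide from glutamine? With respiration fully blocked, that should be small. Could it be drift or the acidity of the injection? The cell-free correction covers those. Three consistent days also make noise unlikely.

What survives those corrections? Anything the drugs do only when cells are present. Monensin exchanges sodium for protons across membranes, and 100 µM is a high dose. It can release protons from acidic compartments. Starved cells with blocked mitochondria will also run down their ATP, and net ATP hydrolysis releases acid. Any glycogen left after brief starvation could yield some lactate too. None of this needs ribose.

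Does the rise from baseline argue for a backup fuel? No, because these other sources would switch on at the same injection. The glucose wells can't separate them either. The missing comparison is cells given no sugar, and a sixth of the glucose signal seems small enough to be that background.

My expectation is that ribose contributes little or no glycolytic ATP here, and that most of the apparent sixth is drug-induced acidification. I am fairly confident, though a small real flux remains possible.

I would postpone the uptake work. Repeat the assay with sugar-free wells containing cells, the same glutamine medium and identical injections, and measure lactate in those wells and the ribose wells. Credit ribose only with the excess over that control. If neither acid nor lactate is higher, report no detectable glycolytic use under these conditions.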